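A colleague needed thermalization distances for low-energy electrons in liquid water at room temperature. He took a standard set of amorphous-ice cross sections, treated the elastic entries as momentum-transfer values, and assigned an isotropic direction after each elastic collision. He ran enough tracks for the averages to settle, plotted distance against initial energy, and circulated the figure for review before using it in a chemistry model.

His isotropic treatment is faithful to those data, but the distances are probably too long, particularly below 20 eV. Ice elastic scattering is too weak for the liquid, and no single multiplier repairs the whole curve. He should rerun with liquid-derived elastic mean free paths, drawing angles from the accompanying (dσ/dΩ)sin θ distributions. Findings differ between laboratories, so he should then test two regimes himself. Electrons below 2.5 eV should reproduce photoinjection distances, and those at 8–14 eV should approach the 7–8 nm root-mean-square separation inferred from radiolysis.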